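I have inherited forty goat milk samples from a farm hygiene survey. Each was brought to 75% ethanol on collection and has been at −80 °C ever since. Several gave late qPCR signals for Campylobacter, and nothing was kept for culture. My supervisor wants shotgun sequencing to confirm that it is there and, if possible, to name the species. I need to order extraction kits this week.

I should start with HostZERO host depletion, even though the milk has been in ethanol. A total extract will probably be over 95% goat DNA and may show no Campylobacter at all. It is natural to worry that ethanol leaves bacteria so leaky that the nuclease destroys their DNA too. However, enough can survive for a Gram-negative organism to be detectable at a few tens of cells per mL.

That tolerance rests on one species and one kit, and partial losses are possible. I will therefore pilot split samples with and without depletion, including unspiked negative milk, milk spiked before adding ethanol, and a sequenced blank for each kit.

1. I will thaw and mix 4 mL of preserved sample, which contains 1 mL of milk.
2. I will pellet it at 16,000 × g, remove the supernatant thoroughly, and resuspend in 200 µL of PBS.
3. Following the kit, I will complete host depletion before bead beating for 3 minutes at 50 Hz in a precooled mill, then purify the DNA.
4. Yields will be low, so below 2 ng/µL I will put a fixed 50 µL into TruSeq Nano.
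5. I will classify reads with Kraken2 and confirm Campylobacter hits with BLAST.

Depletion stays if target reads per million rise and clearly exceed the unspiked milk and blanks. Any apparent gain in Pseudomonadaceae also needs checking against those blanks, since reagents can supply it.

Expected target reads equal the pilot's reads per million times the depth in millions, which tells me how much sequencing to buy. To name the species, I will map to candidate genomes and take the one with the fewest SNPs per covered base. Roughly 1,000 reads is the guide for Brucella, so I will find my own threshold by subsampling reads from a known Campylobacter isolate.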